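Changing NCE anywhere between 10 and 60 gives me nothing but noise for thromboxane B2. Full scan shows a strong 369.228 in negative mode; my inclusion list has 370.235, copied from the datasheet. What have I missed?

You've entered the neutral monoisotopic mass from the datasheet. Thromboxane B2 loses a proton in negative mode, so the inclusion list needs 369.2283, the ion you see in full scan. A narrow isolation window centred on 370.235 misses it, and no collision energy can make up for that.

Change the entry, set its polarity to negative and check that any retention window covers the peak. Start with an isolation width of about 1.5 m/z and compare NCE 20, 25 and 30. You should see fragments at about m/z 169.087 and 195.103, with 169 the usual quantifier.

If it is still blank, look at an MS2 scan header under the full-scan peak. It should show negative polarity and a precursor of 369.23. If it doesn't, check that the sequence uses the newly saved method and that inclusion is switched on.

Check any other entries copied from datasheets too. TXB2-d4, for example, should be entered as 373.253.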